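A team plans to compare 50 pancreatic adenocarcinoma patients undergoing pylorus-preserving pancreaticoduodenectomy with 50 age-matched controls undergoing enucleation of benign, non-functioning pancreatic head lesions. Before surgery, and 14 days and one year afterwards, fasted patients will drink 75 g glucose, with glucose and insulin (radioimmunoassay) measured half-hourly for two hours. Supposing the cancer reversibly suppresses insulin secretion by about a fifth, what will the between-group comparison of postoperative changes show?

Removing the cancer should lift secretion from 80% of normal to 100%, a rise of about a quarter, while controls change little.

That prediction requires the two operations to affect insulin equally, and they do not. Enucleation spares nearly all the pancreas. Pancreaticoduodenectomy removes roughly a third to a half of it, along with the duodenum, and alters gastric emptying and incretin release, which both shape the response to oral glucose. As a rough illustration, full recovery in 60% of the original islets gives 60% of normal capacity, below the preoperative 80%. Increased GLP-1 release could push the other way. Surgical stress and delayed emptying at 14 days should largely resolve by one year, but the anatomical differences are permanent.

The comparison will therefore mix recovery with surgical effects of similar or greater size, and the cancer group may well show a relative fall despite real reversal of suppression. To isolate the cancer's effect, the team needs controls undergoing the same pancreaticoduodenectomy for benign lesions.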